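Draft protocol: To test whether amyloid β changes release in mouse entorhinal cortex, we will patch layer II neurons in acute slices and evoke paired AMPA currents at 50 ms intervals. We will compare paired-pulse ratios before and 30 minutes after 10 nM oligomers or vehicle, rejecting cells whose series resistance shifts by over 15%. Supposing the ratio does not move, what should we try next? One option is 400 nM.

Comments: Deteriorating access is the familiar worry in long recordings, and your rejection rule deals with it. Less obviously, your measuring device is living material that sits in the same bath as its target. When one agent alters both, a gain in the target can be cancelled by a distortion in the device.

The device here is the AMPA receptor population. At CA3-CA1 synapses, oligomers may desensitize receptors at rest, raising the ratio just as increased release lowers it. The idea is unreplicated, and even the normal contribution of desensitization differs between labs. In cortex it is just a possibility to check, but it could make an active dose look inert. Moving to 400 nM would not settle the matter, since in hippocampus that dose can reduce release while low doses increase it.

An unchanged ratio leaves altered release open, so stay at 10 nM and proceed as follows.

1. Measure release by FM1-43 unloading or pHluorin imaging, neither of which relies on postsynaptic receptors.
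2. For supporting recordings, block desensitization with 100 µM cyclothiazide in both groups, matching solvent and timing. Wait at least 10 minutes for stable responses.
3. Include time-matched slices without cyclothiazide to measure its own effect, as it can alter release and inhibition.
4. Record pairs at 25 and 50 ms, add oligomers or vehicle with the blocker still present, and repeat after 30 minutes.
5. Take a lower ratio with a larger first response, relative to vehicle, as support for increased release. Favour the imaging if the methods conflict.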